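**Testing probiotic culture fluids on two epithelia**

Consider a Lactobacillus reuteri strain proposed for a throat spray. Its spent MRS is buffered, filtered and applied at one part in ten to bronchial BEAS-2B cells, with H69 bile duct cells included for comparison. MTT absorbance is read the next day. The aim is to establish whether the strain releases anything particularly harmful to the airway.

A quick reading would blame the strain for injury caused by its broth. MRS alone can halve the BEAS-2B signal at approximately 3%, a tenth of what H69 requires. Matched controls cannot salvage a dose dominated by that damage.

Because these values are approximate and thinly documented, prepare twofold dilutions of pH-matched broth and supernatant from 4% to 0.0625% on both lines. Identify concentrations where broth preserves about 90% of the blank-corrected untreated signal in each, possibly below 1%. Compare supernatant-to-broth viability ratios only within that shared range.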